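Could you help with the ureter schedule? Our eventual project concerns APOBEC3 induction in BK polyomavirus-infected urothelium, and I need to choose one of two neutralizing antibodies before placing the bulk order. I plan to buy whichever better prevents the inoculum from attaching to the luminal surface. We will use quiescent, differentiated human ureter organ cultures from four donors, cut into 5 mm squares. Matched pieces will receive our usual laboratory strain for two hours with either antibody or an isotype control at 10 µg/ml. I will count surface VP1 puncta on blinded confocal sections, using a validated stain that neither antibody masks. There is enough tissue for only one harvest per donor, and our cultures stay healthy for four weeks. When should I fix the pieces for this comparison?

What does the purchase actually depend on? It depends on attachment of the inoculum. The eventual APOBEC3 work might suggest waiting days or weeks for infection to develop in quiescent tissue, but binding requires neither cell cycling nor viral gene expression. That points me toward the end of the two-hour exposure.

Will there be VP1 to see so early? It is the major capsid protein, so incoming particles already carry it, and the stain is validated. A later harvest might be brighter, but it would mix attachment with uptake, replication and spread. An antibody acting after attachment could then win for the wrong reason. Four weeks of culture health gives me no reason to wait.

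Could an antibody lower the count without lowering binding? Hiding the stain's epitope would do that, but masking has been excluded. Nonspecific effects of adding immunoglobulin are covered by the isotype at the same concentration, and matched pieces account for donor variation.

Might particles have left the surface by two hours? Some may have, and an antibody that holds bound particles outside could look somewhat worse as a result. However, BK entry is relatively slow and the inoculum is present throughout, so I expect a substantial surface population in the controls. Any delay after removing it would make this problem worse.

Does a cut square offer anything that an intact ureter would not? Its edges expose basal cells and stroma, which might bind virus more readily than umbrella cells do. Counting there could rank the antibodies on the wrong surface. Confocal sections let me separate those regions, so this affects where I count without changing the timing.

So when would I fix? I would fix all of each donor's pieces at two hours, immediately after identical brief rinses to remove unbound inoculum, and score only intact luminal surface away from the cut edges. I expect the better attachment blocker to leave fewer puncta relative to its matched isotype. I am confident in that harvest time, though four donors may not separate two similarly effective antibodies.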